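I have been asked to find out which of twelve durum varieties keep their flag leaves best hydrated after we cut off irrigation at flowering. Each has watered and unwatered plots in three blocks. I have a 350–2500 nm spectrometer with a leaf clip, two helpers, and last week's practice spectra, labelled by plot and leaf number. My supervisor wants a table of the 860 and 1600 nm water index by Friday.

Those labels don't say which face of the leaf met the sensor. The faces look alike, so three people could easily clip them three ways. That matters because the lower face tends to reflect more near-infrared light and less near 1600 nm. Both differences raise (R860 − R1600)/(R860 + R1600), where R is reflectance. A helper who favours undersides could hand me a falsely well-hydrated variety.

I can't read that as wetter tissue. The strong water bands near 1400 and 1900 nm are darker on the upper face, and a leaf has only one bulk water content. Structure or dry matter probably explains the 1600 nm gap. I'll set the practice files aside and start again.

1. We will scan both faces of each leaf in both regimes, recording the face in the filename. Everything else depends on this.
2. I'll plot mean lower-minus-upper reflectance against wavelength and predict each index's bias from its bands.
3. I'll test face, irrigation and their interaction, including variety and treating block, plot and leaf as random effects. The near-infrared gap may fade in dry plots, so I can't assume one correction fits both regimes.
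4. I'll fit the PROSPECT leaf model to obtain equivalent water thickness, which I expect to respond to irrigation without a detectable face effect. The requested index is still useful on one fixed face. I won't rely on 970 nm indices for single leaves.
5. I'll tabulate the upper face, since it tends to track canopy readings better, and save the lower spectra for predicting yield.
6. We will weigh a subset fresh and dried, and check both estimates against (fresh mass − dry mass)/area.

The evidence for these patterns is narrow and the mechanism is inferred, so my own paired scans and weights will decide which measure leads Friday's table.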